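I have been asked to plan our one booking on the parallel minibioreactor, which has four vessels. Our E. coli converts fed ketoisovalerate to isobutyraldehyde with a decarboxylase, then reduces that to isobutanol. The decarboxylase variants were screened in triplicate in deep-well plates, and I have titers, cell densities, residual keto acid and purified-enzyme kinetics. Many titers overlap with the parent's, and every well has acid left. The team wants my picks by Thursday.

Small cultures usually carry less flux than bioreactors, so plate titers can hide what happens when an enzyme makes aldehyde faster than the cell removes it. In a reactor, that excess can injure cells and enzymes until conversion stalls. Leftover acid can thus mean too much decarboxylase activity as well as too little. If I pick only fast variants, I test only one possibility.

First, I will use the plates just to discard failures. A variant stays if it grows normally and its titer is roughly the parent's or better, judged against the triplicate scatter. Extra residual acid will not count against it.

Next, I will calculate v = kcat × S/(Km + S) for each survivor at low, middle and high plausible substrate concentrations, and divide by the parent's rate. I don't know intracellular S, so I will compare kcat/Km too.

Then comes the decision that matters most. The vessels go to the parent, the best plate producer, the slowest survivor, and a variant filling the widest remaining activity gap. The slow one keeps its place even if it is an order of magnitude less efficient. If the titers are indistinguishable, I still keep this spread.

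During the runs I will sample isobutanol, acid and biomass, plus aldehyde if we can capture it. Better growth and conversion at lower activity would suggest overload, which I can check independently by expressing the parent from a weaker promoter.

I will replicate the winner and try it in fed-batch before any more mutagenesis, since a batch winner can still stall during feeding. If it does, I will examine the aldehyde reductase and whether it uses NADH or NADPH, without assuming that more enzyme or cofactor regeneration will help.

The evidence for slow variants is thin, so I won't promise that ours wins. One vessel is a fair price for finding out.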